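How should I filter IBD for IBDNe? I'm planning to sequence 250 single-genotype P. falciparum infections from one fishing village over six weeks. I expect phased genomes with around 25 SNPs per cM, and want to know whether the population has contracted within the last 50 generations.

Best answer: Collecting in one small place over a short time can catch close family. Their unusually heavy sharing can pull a fitted history out of shape, even in periods long before their parents lived. Sibling parasites from your village could thus give you an apparent contraction that never happened.

In simulations it falls near generation 20, and comes partly from segments younger than 1.5 generations, even with accurate calls. Labs haven't consistently reproduced this, so simulate a smooth history matching your data, and see whether deleting those segments reduces any dip.

Call with hmmIBD at 2 cM. Going to 4 cM keeps the offending segments and costs you accuracy or precision further back. Because real segment ages are unknown, prune on total IBD divided by map length, trying several thresholds that reach 0.25–0.5. Clone removal alone misses siblings. Pruning is unvalidated and can inflate recent estimates, so tune it in the simulation, and seek independent evidence before calling any dip a contraction.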